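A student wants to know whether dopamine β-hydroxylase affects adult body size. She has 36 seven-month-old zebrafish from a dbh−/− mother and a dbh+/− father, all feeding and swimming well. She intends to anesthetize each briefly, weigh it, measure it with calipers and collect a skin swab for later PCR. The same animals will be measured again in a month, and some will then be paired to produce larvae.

The telling detail is the homozygous mother: about half of these adults should be nulls, and all will be anesthetized before anyone knows which.

Question 1. What bath should the student prepare, and for which fish?

Answer. She should use buffered tricaine at 0.08 mg/ml for every fish from the outset. The familiar 0.16 mg/ml often kills adult dbh nulls, while half that amount lets them survive. Healthy appearance is no guide, because they develop normally. If she waits for a death before diluting, she loses animals from the very group she needs to measure again. The stock required is the desired concentration multiplied by bath volume and divided by stock strength. For 300 ml, that means 6 ml of 4 mg/ml stock in 294 ml of system water.

Question 2. How should each animal be taken through the session?

Answer. She immerses one fish and waits, perhaps longer than usual, until it loses balance and ignores a light tail pinch while its gill covers move rhythmically. She measures and swabs promptly, then places it in clean system water, flushing the gills if breathing falters. She watches for normal swimming and looks again later that day and next morning. A fish that will not go under is allowed to recover, and she discusses alternatives with the veterinarian. She adds no extra stock, since doses between the two are of unknown safety.

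Question 3. How can she check the outcome and protect the fish afterward?

Answer. The lower dose comes from one laboratory's fin clipping practice, so she should compare recovery times and deaths by genotype, testing carcasses as well. This cross predicts N/2 nulls with a standard deviation of √(N/4), or 18 ± 3. Losses mainly among nulls after measurement implicate the procedure. Nulls also sometimes die during or soon after pairing, so she should keep spares, disturb breeders little, inspect them afterward and propagate the stock through heterozygotes.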